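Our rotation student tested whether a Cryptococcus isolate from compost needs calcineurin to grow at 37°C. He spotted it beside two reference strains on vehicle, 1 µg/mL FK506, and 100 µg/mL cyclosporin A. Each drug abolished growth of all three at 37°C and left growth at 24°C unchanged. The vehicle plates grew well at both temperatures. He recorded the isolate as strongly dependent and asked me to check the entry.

The telling detail is that the compost isolate itself stopped growing on both drugs. Inhibitors risk understating dependence when a strain keeps growing, since both may leave calcineurin partly active despite working in its relatives. That situation calls for deletions and liquid growth curves. Here there is no residual growth to explain, and deletion could hardly look worse. Normal growth at 24°C argues against general toxicity, while matching effects through different binding proteins support the shared target. Inhibitors are a reasonable stand-in for deletion here, so I approved his entry.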